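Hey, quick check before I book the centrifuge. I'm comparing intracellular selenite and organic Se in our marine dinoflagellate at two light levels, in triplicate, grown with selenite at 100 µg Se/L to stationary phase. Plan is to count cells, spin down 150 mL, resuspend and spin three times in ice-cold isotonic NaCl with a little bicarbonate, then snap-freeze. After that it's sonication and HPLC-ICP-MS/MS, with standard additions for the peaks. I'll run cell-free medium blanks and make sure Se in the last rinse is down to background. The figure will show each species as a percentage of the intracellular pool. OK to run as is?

Your 150 mL starts with 15 µg of Se, so a little carryover could matter. Three washes and a clean last rinse should deal with dissolved selenite, and standard additions cover matrix effects on the peaks. But a clean rinse only shows that Se has stopped coming off, which leaves me wondering what stays stuck outside the cells.

Selenite binds strongly to iron oxyhydroxides, which commonly form in seawater media and coat cells, and it can also be trapped in carbonate precipitates. Both would pellet with your sample and largely survive saline with bicarbonate. Would the medium blank catch that? Only partly, because it has no cell surfaces and never experiences the photosynthetic pH rise of a dense culture. Your two light levels may also end at different pH and cell density, so external selenite could masquerade as a light effect. With percentages, that would shift every organic species too.

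The washes could also remove something you want. Many dinoflagellates are fragile, and repeated spins in cold saline without calcium or magnesium may release soluble Se. An early loss would still leave the last rinse clean, and cells from the two light levels need not be equally robust.

I think bound selenite is a credible risk, though I can't tell its size without knowing your medium, so book a short pilot at both light levels before the full harvest. Split each culture between your wash and one that begins with an isotonic oxalate and EDTA rinse to dissolve surface minerals, and recount intact cells after both. If selenite falls while cell recovery and organic Se per cell hold steady, adopt the chelating rinse. If the washes agree and recovery is good, run your original plan.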